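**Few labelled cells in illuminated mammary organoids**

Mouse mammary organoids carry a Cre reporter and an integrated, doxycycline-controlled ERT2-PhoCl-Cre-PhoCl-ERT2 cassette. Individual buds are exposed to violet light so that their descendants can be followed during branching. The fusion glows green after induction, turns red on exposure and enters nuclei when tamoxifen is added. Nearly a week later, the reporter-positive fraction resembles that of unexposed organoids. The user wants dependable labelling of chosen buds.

**Likely cause.** Suspect the construct's layout. Stably expressed Cre with a cleavable anchor at each end can photoconvert, and even enter the nucleus with tamoxifen, without recombining. If each site separates independently with probability p, only p² of the enzyme is freed. This explanation is unproven, and missing N-terminal Cre residues may also matter.

**Remedy.** The rebuild in step 2 matters most.

1. Deliver constitutive Cre to confirm that the reporter can switch.
2. Rebuild as Cre-PhoCl-ERT2-linker-ERT2. Use full-length Cre with its N-terminus free and a flexible glycine-serine linker of roughly seven residues. A single cleavage then removes both anchors. Omitting the second ERT2 causes heavy leak.
3. Check that both repeats are intact after integration, particularly with lentiviral delivery.
4. Sort low and high expressers by induced green fluorescence. Introduce the reporter afterwards, so that this induction cannot switch it.
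5. Titrate a 24-hour doxycycline pulse, beginning near 50 nM, and wash it out. Extra protein raises recombination in the dark as well as in the light.
6. Illuminate promptly, as the fusion is gone in about a day. Begin with three 30-second pulses of 405 nm light at 0.5 mW/mm², spaced by four hours. Image the red signal immediately, because it fades in minutes. Do not substitute two-photon light at 805-820 nm.
7. Wait five to six days, then score untreated, light-only, doxycycline-only and doubly treated organoids. Next-day scoring can hide leak.
8. Compute (doubly treated − untreated)/(doxycycline-only − untreated), and take the best ratio that gives enough labelled cells.

**If trouble persists.** Blot nuclear and cytoplasmic fractions for Cre. Intact nuclear fusion, near 137 kDa, indicates leak, while a smaller nuclear band after exposure indicates release. Some background is normal. Experience across tissues is limited, so repeat the titration for each tissue and reporter.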